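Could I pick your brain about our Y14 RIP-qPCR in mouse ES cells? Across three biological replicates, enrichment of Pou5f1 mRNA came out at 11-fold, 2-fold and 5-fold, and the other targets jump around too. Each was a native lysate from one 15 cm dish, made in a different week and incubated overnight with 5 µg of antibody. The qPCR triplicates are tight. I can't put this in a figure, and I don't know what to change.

The likeliest culprit is the overnight native IP, which gives RNA time to degrade and complexes time to fall apart or pick up background. Tight triplicates only clear the qPCR. First, replot your existing data as percent input, with IP and IgG separate.

1. If IP recovery varies, suspect the incubation and lysate. Cut the IP to two hours at 4°C, add fresh RNase inhibitor and time the washes. Use a fixed amount, such as 1 mg of protein in 1 ml per 5 µg of antibody, and check RNA integrity and Y14 recovery.

2. If IP recovery is steady but IgG moves, the denominator is your problem. IgG Cqs in the thirties are noisy, and 2.5 cycles would explain your whole spread. Report percent input for IP and IgG side by side, which might rescue the data you have. If you add an intronless negative, check that it sits near IgG, since some do while others may bind EJC subunits weakly.

3. If input levels vary, look at the cultures. Match passage, density and time since feeding, and check for differentiation.

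For the repeat, grow three independent cultures, snap-freeze the pellets, then lyse and IP them together with one antibody lot. Split one lysate into duplicate IPs to measure handling noise. If those disagree, try 0.1% formaldehyde for ten minutes, quench with glycine and wash more stringently, reversing the crosslinks before extraction.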